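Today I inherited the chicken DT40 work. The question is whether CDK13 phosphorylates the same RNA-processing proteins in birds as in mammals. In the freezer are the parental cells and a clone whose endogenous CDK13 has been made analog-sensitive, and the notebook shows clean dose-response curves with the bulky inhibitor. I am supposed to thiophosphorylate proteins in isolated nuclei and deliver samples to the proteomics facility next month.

What do those curves actually tell me? They show that I can switch the kinase off. They leave open whether it will deposit enough label to detect. If it does not, I could mistake a thin substrate list for a difference between species.

So my first job is to put additional tagged analog-sensitive CDK13 into this clone. I need an immunoblot showing more kinase and an immunoprecipitation showing cyclin K bound to it, since unpartnered kinase will not help. Already occupied sites might also limit labeling, but freeing them with inhibitor is untested, so extra enzyme comes first.

I cannot assume the benefit carries over to chicken cells. I will alkylate labeled aliquots with p-nitrobenzyl mesylate and blot for thiophosphate ester, comparing the boosted clone, the original, parental nuclei with analog, and boosted nuclei with normal ATP. Should the original label strongly and specifically and recover known targets, I can stay with it.

Hits must appear in all replicates and no controls. I will check them against inhibition at native expression, including CDK12/13 inhibition in case the paralog compensates.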